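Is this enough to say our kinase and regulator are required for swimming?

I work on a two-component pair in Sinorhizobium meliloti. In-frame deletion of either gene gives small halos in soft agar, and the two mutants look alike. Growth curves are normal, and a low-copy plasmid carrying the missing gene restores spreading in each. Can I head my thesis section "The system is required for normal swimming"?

Delete both genes in one strain and test it before using that heading. So far you have shown that losing either gene impairs spreading.

Your mutants each contain half a system, and that half might be doing the damage. The kinase could be feeding phosphate to another regulator, or the regulator could be stuck on because its kinase normally also dephosphorylates it. Your plasmids restore function and partnership at once, so they cannot tell you which mattered. Neither can clean deletions or healthy growth.

Plate the wild type, both singles, the double and their complemented versions together, using empty-vector controls. Decide beforehand what reduction in halo diameter would matter, then compare the double with the wild type and each single.

Small halos in the double, rescued by both genes, justify your heading. A confidence interval that rules out your chosen reduction means the system is dispensable on those plates. A nonsignificant difference alone won't do.

Evidence for the leftover-protein mechanism is limited. If your double swims normally, check it by adding back each gene alone and seeing whether the halos shrink.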